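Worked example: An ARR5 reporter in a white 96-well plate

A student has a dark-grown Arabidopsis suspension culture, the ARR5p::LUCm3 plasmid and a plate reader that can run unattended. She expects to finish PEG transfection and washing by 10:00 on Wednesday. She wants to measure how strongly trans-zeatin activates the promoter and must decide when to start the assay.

The natural first choice is Thursday morning, when the signal will be stronger. By then, though, the reporter will have lost most of its response relative to background, even though the cells can still induce their native ARR5 gene. Accumulated luciferase may mask new synthesis, or the plasmid's promoter may become less inducible. A shorter rest helps in either case.

She should prepare two independent transfections per condition at about 25°C, each supplying two mock and two hormone wells. One condition should co-express a type-B response regulator as a positive control, because the unaided reporter gives only a small response. Empty vector keeps the DNA totals equal.

At 16:00, after 6 hours of rest, she adds D-luciferin to 200 µM and reads every 5 minutes to check that paired wells match. At 17:00, she adds mock or trans-zeatin to 1 µM and records for up to 10 hours. Dividing the treated curve's area by the mock area gives fold induction, and subtracting the mock area gives hormone-specific activity.

She should reserve the reader from 16:00 on Wednesday.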